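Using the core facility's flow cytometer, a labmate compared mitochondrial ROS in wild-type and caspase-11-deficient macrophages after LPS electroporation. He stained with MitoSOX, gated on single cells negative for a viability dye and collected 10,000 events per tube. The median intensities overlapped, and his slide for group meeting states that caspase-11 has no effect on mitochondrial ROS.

The viability gate excludes wild-type cells with open gasdermin D pores, and ruptured cells are already lost, so he has largely measured nonresponders. He should repeat with and without 5 mM glycine, present from an hour before stimulation through acquisition, and keep dye-positive cells in the analysis. Glycine restrains rupture but leaves pores active, allowing hidden wild-type signal to emerge. Because this application is unproven, he must confirm that glycine lowers wild-type lactate dehydrogenase release to about the knockout level, and check for nuclear MitoSOX, before comparing intensities against matched unstimulated controls.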